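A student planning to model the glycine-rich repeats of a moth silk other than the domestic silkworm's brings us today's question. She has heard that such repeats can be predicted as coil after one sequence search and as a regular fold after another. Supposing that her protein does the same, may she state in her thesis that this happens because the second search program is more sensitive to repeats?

She may offer that as a possibility, but she cannot state it as fact. Let us separate the effect from its explanation.

The effect is known for the N-terminal and first repeat domains of Bombyx mori fibroin heavy chain. ColabFold's MMseqs2 search barely covers the repeats, and AlphaFold2 gives coil. Jackhmmer retrieves hundreds of times more sequences, and a β-solenoid consistently appears, with pLDDT near 50. The alignment determines the answer. However, the two searches normally use different databases, so the gap could come from the program or from the databases.

Her moth is a different species, so she must check the effect itself. She takes a fragment under 1,000 residues, leaving domains intact and repeats unmasked, and runs both searches. For Jackhmmer, she merges hits from UniRef90, small BFD and MGnify, using 50% minimum query coverage and 20% minimum identity as workable filters. She counts non-gap sequences at each position, and tries a lower coverage threshold if a short flanking domain loses its homologues.

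She then uses identical prediction settings for both alignments: five models, eight ensemble passes, which are distinct from recycles, and Amber relaxation. Now she compares depth and pLDDT residue by residue. Repeats that stay almost uncovered tell her nothing. A fold that emerges as depth rises depends on the alignment, while coil that survives deep coverage needs another explanation, such as real disorder.

She also compares topology across models, independent runs and other repeat domains. Remember that repeatable does not mean correct, since the hits may share only composition. A structural claim needs diffraction, NMR shifts, NOE contacts and electron microscopy dimensions from the relevant physical state.

So, if her supposition holds, she should report the search, depth and pLDDT for each domain and write, "This candidate fold depends on the alignment, and the difference in depth may reflect the programs, the databases or both."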